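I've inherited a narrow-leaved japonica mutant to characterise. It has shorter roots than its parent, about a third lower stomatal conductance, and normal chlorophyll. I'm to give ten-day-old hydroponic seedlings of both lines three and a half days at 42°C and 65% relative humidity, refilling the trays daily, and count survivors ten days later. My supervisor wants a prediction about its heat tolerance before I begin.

One of those traits throttles evaporation, and the exposure is long. Evaporating less means cooling less, but it also delays the point at which losses overtake supply. When hot air pulls hard for days, that delay can matter more than the cooling, even with water constantly within reach.

My seedlings will face a deficit of about 2.9 kPa. Unless its short roots cancel the saving, I expect the mutant to stay better hydrated and survive more often. Calling that simply heat tolerance would suggest that its cells endure higher temperatures, which this count can't establish.

Young rice can dry to death above full trays in such an assay, and saturated air improves survival even though it curbs cooling, probably by reducing water loss. I'll add a near-saturated treatment for both lines, using about 50 seedlings per group in three independent runs. I'll also log leaf temperature and follow relative water content for at least 36 hours, since differences may take a day to emerge. If water retention explains the advantage, the parent should catch up in humid air, and any lead that the mutant keeps would suggest additional protection.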